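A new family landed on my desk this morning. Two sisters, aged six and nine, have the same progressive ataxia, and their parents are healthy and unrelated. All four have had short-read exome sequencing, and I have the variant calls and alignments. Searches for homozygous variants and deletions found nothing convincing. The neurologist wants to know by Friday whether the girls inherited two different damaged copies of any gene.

My instinct is to demand one variant called only in the father and another only in the mother. But then a single missed parental call would erase the answer without warning. With an independent miss rate m per carrier, I would lose 1 − (1 − m)², roughly 2m, of the true pairs detected in the girls.

So I will start with the sisters and list every gene, known to cause disease or not, where they share at least two rare heterozygous coding or splice-region variants. Only then will I add the parents' genotypes. Pairs with one variant from each side go to the top, and pairs with an unassigned variant stay in.

Both girls are very unlikely to have acquired the same mutation independently. Wherever neither parent has a call, I will open all four alignments, even if the reference genotypes look confident, and especially beside a repeat. Parental reads resembling the daughters' would support inheritance, while the same signal in unrelated exomes would suggest an artifact. Thin coverage settles nothing. Surviving pairs go for Sanger sequencing in all four.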